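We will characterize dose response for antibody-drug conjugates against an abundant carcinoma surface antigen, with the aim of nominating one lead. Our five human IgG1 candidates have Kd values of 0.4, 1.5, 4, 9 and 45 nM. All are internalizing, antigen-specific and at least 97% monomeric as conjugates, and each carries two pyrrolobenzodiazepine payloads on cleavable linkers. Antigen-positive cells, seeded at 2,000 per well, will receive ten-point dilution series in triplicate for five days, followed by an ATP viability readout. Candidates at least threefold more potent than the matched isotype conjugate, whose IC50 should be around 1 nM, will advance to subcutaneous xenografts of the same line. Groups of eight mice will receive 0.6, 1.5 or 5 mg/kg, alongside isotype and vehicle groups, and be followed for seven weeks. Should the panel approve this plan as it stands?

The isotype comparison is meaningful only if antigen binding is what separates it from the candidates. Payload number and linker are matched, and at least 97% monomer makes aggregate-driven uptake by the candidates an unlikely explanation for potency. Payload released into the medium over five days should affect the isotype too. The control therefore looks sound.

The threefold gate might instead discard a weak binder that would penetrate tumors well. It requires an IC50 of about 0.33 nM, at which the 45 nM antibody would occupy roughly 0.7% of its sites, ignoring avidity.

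Whether that delivers a lethal dose depends on antigen number, on uptake before the antibody dissociates, and on how much payload a cell tolerates. None is given, so passage cannot be forecast. The two possible mistakes can still be compared. Advancing a poor candidate costs 24 mice and is corrected by the result, whereas excluding the best one is never discovered. The gate is therefore defensible only if failure in culture reliably predicts failure in tumors.

That is an empirical matter which no occupancy calculation settles. It has been observed experimentally that a fast-dissociating binder in the tens of nanomolar can be indistinguishable from isotype in a viability assay and still outlast tighter binders in animals. The advantage emerges at reduced doses, as the other tumors regrow. The evidence covers few antibodies and establishes no ideal affinity, but it is enough to make this gate unsafe, even with a smaller margin.

The panel should not approve the plan as written. All five candidates should advance on their specific binding and internalization, with the 45 nM conjugate included whatever its IC50. The three doses and the isotype and vehicle groups should stay, and the lead should be nominated on tolerability and durable control at the lower two doses over the full seven weeks.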